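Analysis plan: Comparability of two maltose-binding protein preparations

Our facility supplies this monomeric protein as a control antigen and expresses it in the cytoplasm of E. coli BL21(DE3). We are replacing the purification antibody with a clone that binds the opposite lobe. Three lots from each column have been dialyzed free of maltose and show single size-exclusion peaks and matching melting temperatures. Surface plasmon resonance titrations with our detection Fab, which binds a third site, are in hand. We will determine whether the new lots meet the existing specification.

The analysis will be a standard comparison of lots using the detection Fab.

Changing a purification antibody can alter binding at remote sites when the antigen is a mixture of glycoforms, because each column may retain a different share of that mixture. Protein made in the cytoplasm of this strain is not glycosylated, so there are no glycoforms to sort. The size and melting data also give no sign of differently folded populations. A full epitope panel, an additional reference column and glycan mapping are therefore unnecessary.

1. We will subtract the reference channel and buffer injections from every sensorgram. Cycles with air spikes or drift beyond the facility's limit will be excluded before lot identities are revealed.
2. We will confirm that antigen capture was similar across lots and low enough to avoid mass transport limitation.
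3. Each concentration series will be fitted globally to a one-to-one model, and its residuals will be inspected. The dissociation constant will be calculated as the off-rate divided by the on-rate.
4. The active fraction will be calculated as (maximum Fab response / captured antigen response) × (antigen mass / Fab mass). A fully active monomer should give a value near one.
5. Repeat injections will be averaged within each lot, since the lot is the independent unit. We will report every lot's values and the ratio of new to old geometric means, with its confidence interval.
6. The replacement column will be accepted if all three new lots meet the existing limits for purity, affinity and active fraction. Any failure will prompt the usual checks for elution damage, leached antibody and Fab concentration errors.

If those criteria are met, lots from either column will be supplied under the same specification, and routine release testing will continue unchanged.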